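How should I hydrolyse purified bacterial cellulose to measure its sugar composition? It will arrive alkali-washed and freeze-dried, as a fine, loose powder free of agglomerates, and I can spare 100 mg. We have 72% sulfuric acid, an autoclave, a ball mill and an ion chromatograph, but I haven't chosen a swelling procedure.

Best answer: Whenever a reagent must enter a solid, ask whether it can get all the way in. Coarse, agglomerated microcrystalline cellulose can stay partly undissolved after an hour in acid, probably because its dense packing delays entry, and its glucan then reads low.

That requires compact, resistant particles. Yours is a fine, loose bacterial cellulose, a material for which the standard hour is sufficient.

Weigh about 5 mg of dry powder in triplicate, wet each portion fully with 50 µL of the acid, and leave it for one hour at room temperature. Carefully add 1.45 mL of water, autoclave for an hour at 121 °C with sugar recovery standards, then centrifuge and analyse the supernatant.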